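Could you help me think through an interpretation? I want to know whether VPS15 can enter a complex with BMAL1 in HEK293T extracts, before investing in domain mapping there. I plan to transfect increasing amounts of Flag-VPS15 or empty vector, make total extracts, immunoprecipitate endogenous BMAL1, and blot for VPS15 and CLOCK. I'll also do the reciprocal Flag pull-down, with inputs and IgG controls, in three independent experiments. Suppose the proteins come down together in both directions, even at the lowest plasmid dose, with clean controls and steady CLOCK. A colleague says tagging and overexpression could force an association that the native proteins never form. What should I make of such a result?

Let's put the amounts side by side. As rough guesses, a HEK293T cell holds thousands to tens of thousands of BMAL1 molecules, while a transfected cell might make a hundred thousand to a million Flag-VPS15 molecules. If we lyse ten million cells in a millilitre, that gives subnanomolar BMAL1 and roughly 2–20 nM VPS15. Your colleague is right that this excess can populate a complex that is rare at native levels. Even our lowest dose may overexpress, because cutting the plasmid partly just reduces the number of expressing cells. Excess VPS15 could also outnumber its usual partners, such as VPS34, leaving surfaces exposed.

Could we then be seeing mere stickiness? That would have to work in both directions, persist at the lowest dose and survive washes lasting minutes, while sparing the IgG and empty-vector controls. It is possible, but less likely than real binding, and the eight-residue Flag tag is an improbable binding site. Steady CLOCK suggests comparable BMAL1 recovery without gross disruption of its normal complex. Since BMAL1 runs out first, a plateau at higher doses wouldn't trouble us.

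We should also remember that lysis mixes nuclear and cytoplasmic proteins, and a few hours of incubation gives them time to meet. That would matter for a claim about intact cells. Our question, though, is whether they can associate in these extracts, and the mapping will use the same tagged, overexpressed system.

So we should take the result as good evidence that Flag-VPS15 can enter a complex with endogenous BMAL1, directly or through a bridge, and go ahead with domain mapping. We'd use a low dose below any plateau and compare fragments at similar expression, alongside full-length VPS15. Your colleague's point becomes relevant when we want to claim that the native proteins associate in cells, which would need endogenous evidence.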